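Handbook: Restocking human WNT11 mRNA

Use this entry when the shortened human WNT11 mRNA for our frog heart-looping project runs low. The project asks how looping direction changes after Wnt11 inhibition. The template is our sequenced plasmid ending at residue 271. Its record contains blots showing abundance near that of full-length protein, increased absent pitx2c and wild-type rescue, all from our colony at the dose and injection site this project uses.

A truncated Wnt's potency depends on both its endpoint and its ortholog, so a cut copied between species calls for comparing nearby stops. This exact construct is already validated in our system, so restock normally.

1. Linearize the existing plasmid and transcribe capped mRNA. The encoded protein is unchanged, so no new truncations are needed.

2. Check concentration and integrity, because degraded RNA lowers the effective dose.

3. Inject the recorded dose at the usual site, so that the validation still applies.

4. Score looping against sibling controls, because background rates vary between clutches.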